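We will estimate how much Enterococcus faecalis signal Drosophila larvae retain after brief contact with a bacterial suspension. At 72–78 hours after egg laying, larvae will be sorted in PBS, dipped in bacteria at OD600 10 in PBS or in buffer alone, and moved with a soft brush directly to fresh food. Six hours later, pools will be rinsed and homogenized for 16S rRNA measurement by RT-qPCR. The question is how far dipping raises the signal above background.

All handling of live larvae will use PBS as planned. Buffer becomes a concern when early third instars are punctured in it and must then survive, because gut and fat body can emerge through the wound. Mineral oil is the first thing to try in that setting. Here the animals pass from dip to food with their body walls unbroken, so there is no wound for tissue to escape through. PBS is the right medium for sorting, coating and rinsing them.

Dip duration, pool size and the final rinse will be the same in both groups. Each independently treated pool will count as one replicate. We will subtract the Ct of a host reference transcript from the 16S Ct, and compare those values between bacteria-dipped and buffer-dipped pools.

Because whole animals are homogenized, the measurement includes bacteria on the cuticle and in the gut. We will report the difference with its confidence interval and interpret any excess as surface and swallowed bacteria together.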